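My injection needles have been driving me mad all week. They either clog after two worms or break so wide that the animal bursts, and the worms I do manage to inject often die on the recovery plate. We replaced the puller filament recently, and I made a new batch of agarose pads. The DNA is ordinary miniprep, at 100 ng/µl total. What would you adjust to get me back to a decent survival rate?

I'd start with the puller, because a new filament changes the taper even at the old settings. Long, wispy tips clog, while stubby ones break too wide. Overly drying pads could account for the later deaths.

- Check that the filament is centred, rerun the ramp test if your puller has one, and vary the heat in small steps. Compare with an old needle, aiming for an opening of about 1 µm, made by gently brushing a coverslip edge.
- Spin the DNA at full speed for 10 to 15 minutes and load only from the top. Your concentration is fine, but if good needles still clog, repurify with an extra column wash.
- Make thin 2% agarose pads, and breathe on them before use if worms shrivel quickly. Mount one well-fed young adult at a time under halocarbon oil, and get it off within a couple of minutes.
- Enter at a shallow angle, stop once the gonad fills, and float the worm free in M9 before moving it to food.

To separate the causes, mount ten worms for your usual time and recover them without injecting. If they die, fix the pads. If they survive, borrow a few proven needles. Success with those implicates your pull, while continued clogging points to the DNA.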